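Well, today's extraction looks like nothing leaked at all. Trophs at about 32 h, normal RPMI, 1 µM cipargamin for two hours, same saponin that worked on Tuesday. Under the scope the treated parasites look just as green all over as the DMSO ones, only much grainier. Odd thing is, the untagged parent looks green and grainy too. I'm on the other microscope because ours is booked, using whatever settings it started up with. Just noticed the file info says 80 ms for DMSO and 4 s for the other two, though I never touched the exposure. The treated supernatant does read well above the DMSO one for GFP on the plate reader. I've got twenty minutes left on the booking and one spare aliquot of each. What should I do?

Turn off auto-exposure and reimage with fixed settings. The extraction very probably worked: your plate reader shows GFP release, and the microscope seems to have stretched the exposure fiftyfold on the dim samples until autofluorescence and noise looked green. That explains the untagged parent too.

Spend the first five minutes on the existing DMSO slide. Set exposure manually to 80 ms, fix gain and lamp power, and check that nothing saturates. Turn off automatic display scaling as well, or empty cells will still look bright. Take one treated image and confirm that its file info says 80 ms.

Use the next ten minutes for several fields each of DMSO, treated and parent, mounting the spares only if the original slides have dried or bleached. Choose and focus fields in brightfield so you don't select for cells that retained GFP. Leave the last few minutes for saving raw files, including brightfield. You should see bright DMSO parasites and treated ones much closer to the parent.

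If you can't disable the automation, compare the saved images by subtracting background and dividing by exposure, as a rough check provided gain was unchanged. Then wash the spare pellets and read equal amounts on the plate reader, or freeze them for an anti-GFP western.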